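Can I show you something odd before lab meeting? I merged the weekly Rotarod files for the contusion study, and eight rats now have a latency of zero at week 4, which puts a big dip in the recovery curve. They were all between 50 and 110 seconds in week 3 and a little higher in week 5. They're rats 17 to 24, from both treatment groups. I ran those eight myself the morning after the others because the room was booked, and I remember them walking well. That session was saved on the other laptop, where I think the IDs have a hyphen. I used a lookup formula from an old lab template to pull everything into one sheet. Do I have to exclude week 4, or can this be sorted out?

This can almost certainly be sorted out without excluding week 4. Most likely the hyphenated IDs didn't match, and the template turned "not found" into zero. Eight consecutive rats from one separately saved session, all walking well, points to the merge.

Open the original file on the other laptop and look up rat 17. If the latency is there, click its zero in the merged sheet and look for something like IFERROR(...,0), or a SUMIF, which also returns zero when nothing matches. Check too that the session was imported and falls inside the lookup range.

Working on a copy, make the IDs consistent, remove stray spaces, and use an exact match, with FALSE as the last argument if it's VLOOKUP. Let failed matches show as errors so they can't be averaged in. Then check all eight against the raw file, plus a few from other weeks, because approximate matching can silently return another rat's value.

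If the file is lost, enter those eight as missing and use a mixed-effects model, which keeps everyone else's week 4. Note that they ran a day late, though that's unlikely to matter with both groups represented. If you can't fix it before lab meeting, plot the curve without those eight points and say why.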